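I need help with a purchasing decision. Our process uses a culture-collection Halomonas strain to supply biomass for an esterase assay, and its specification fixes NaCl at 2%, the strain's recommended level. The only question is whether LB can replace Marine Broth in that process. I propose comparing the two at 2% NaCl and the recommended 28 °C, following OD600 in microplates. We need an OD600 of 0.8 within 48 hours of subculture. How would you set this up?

The usual approach is to test LB at the recommended NaCl, and its flaw is that a failure is easily misread as a missing nutrient. About a fifth of Halomonas strains fail that test, mainly those listed at 5% or less, and some three quarters of those low-salt failures grow when NaCl alone is raised to 8%. That matters when you are free to choose the salt level. Your process is fixed at 2%, however, so growth at 8% could not change what you buy. Your proposed comparison is the right one.

1. Make LB from 10 g tryptone, 5 g yeast extract and 20 g total NaCl per litre. Count the salt in any premixed powder towards that total. Prepare Marine Broth exactly as the process uses it.
2. Inoculate a preculture in each medium from the same stock and incubate at 28 °C. The Marine Broth culture shows whether the stock is viable.
3. Give frozen material up to 14 days to revive. Your 48-hour limit applies to the subculture, so a slow revival should not disqualify LB. If only the Marine Broth culture revives, wash some of its growing cells and start the LB preculture with those.
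4. Transfer each preculture into replicate wells of its own medium at OD600 0.05. Blank each against the matching sterile medium and read for 48 hours.
5. Subculture once more under the same conditions to confirm that growth is sustained.
6. Report the densities with both base medium and NaCl concentration. Describe any shortfall as LB being unsuitable at 2% NaCl, because this comparison cannot establish a nutrient requirement.

Run the comparison at 2% only, and approve LB provided it reaches 0.8 within 48 hours in both passages.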